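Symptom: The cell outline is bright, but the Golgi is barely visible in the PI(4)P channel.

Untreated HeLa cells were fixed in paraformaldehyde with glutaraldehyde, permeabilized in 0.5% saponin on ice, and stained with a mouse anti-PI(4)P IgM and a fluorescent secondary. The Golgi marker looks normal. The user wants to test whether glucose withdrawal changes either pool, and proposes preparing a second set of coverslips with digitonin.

Reporting that these cells have little Golgi PI(4)P would mistake a limit of the stain for biology. The proposed digitonin set is the right remedy.

Dividing samples between detergents is wasteful when the reagent is recombinant SNAP-P4C, which labels plasma membrane, Golgi and endosomes together in cold saponin after warm aldehyde fixation. These cells, however, were stained with an antibody. Anti-PI(4)P antibodies show mainly the plasma membrane after saponin and the Golgi after digitonin, so the image is as expected and the usual two protocols apply.

1. Seed matched coverslips for both preparations, with fed and glucose-deprived cells in each.
2. For the plasma membrane, keep the present fixation and cold saponin procedure.
3. For the Golgi, follow the antibody's established digitonin procedure. A typical version starts with 2% paraformaldehyde for 15 minutes at room temperature, rinses in 50 mM ammonium chloride, and 20 µM digitonin for 5 minutes.
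4. Rinse away the digitonin, block, and apply the primary antibody with a Golgi marker. Wash, add the secondaries, wash again, post-fix and mount.
5. Include a coverslip without primary antibody in each preparation to assess background.
6. Check specificity on separate coverslips with inhibitors at 100 nM for 30 minutes before fixation. GSK-A1 should mainly reduce plasma membrane staining, and PI4KIIIβ-IN-10 should reduce Golgi staining.
7. Hold the microscope settings constant within each preparation, and measure background-subtracted mean intensity inside marker-defined masks.
8. Express each pool relative to fed controls processed in the same way.

Report the two responses separately. They come from different cells under different staining conditions, so they cannot supply a per-cell ratio or show which compartment holds more lipid. They do answer the user's question of whether either pool responds to glucose withdrawal.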